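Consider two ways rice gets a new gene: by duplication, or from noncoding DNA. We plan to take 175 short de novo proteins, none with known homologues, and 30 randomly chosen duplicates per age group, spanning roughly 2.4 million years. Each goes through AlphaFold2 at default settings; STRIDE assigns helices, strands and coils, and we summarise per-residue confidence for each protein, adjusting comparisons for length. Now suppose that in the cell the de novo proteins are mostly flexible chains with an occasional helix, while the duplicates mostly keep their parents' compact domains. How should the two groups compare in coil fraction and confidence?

I start with what AlphaFold2 has to work from. The duplicates should bring deep alignments and often templates, so their inherited domains should be modelled confidently, with plenty of helix and strand. The de novo proteins will have almost no alignment. Flexible sequences usually emerge as extended, low-confidence ribbons, which STRIDE mostly assigns to coil or turn.

My first concern is that missing homologues lower confidence even for a protein that folds, and adjusting for length doesn't remove that. It would matter greatly if I were using low confidence to prove disorder. Here, though, the proteins are taken to be flexible, so the lack of alignment and the real flexibility push the same way. It may widen the confidence gap, but it won't reverse it.

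I also wonder about AlphaFold2 drawing transient helices as stable ones, sometimes with high confidence, especially in short sequences. STRIDE would count those regardless of their reliability. To erase the coil difference, however, this would have to turn mostly flexible chains into models with as much secondary structure as globular proteins, roughly half or more of their residues, across much of the set. I expect that for some short proteins, but with only occasional real helices it is more likely to narrow the group difference than abolish it. Flexible tails on the duplicates will narrow it a little too.

So I expect the de novo proteins to have a higher coil fraction and lower confidence, with both differences surviving length adjustment. As rough estimates, I would put them at 55 to 75% coil including turns, with mean pLDDT around 45 to 65, against 35 to 50% coil and pLDDT around 75 to 90 for the duplicates. Their regular structure should be mainly isolated helices, with little strand. I would treat the direction as sound, while remembering that the size of the confidence gap partly reflects alignment depth.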